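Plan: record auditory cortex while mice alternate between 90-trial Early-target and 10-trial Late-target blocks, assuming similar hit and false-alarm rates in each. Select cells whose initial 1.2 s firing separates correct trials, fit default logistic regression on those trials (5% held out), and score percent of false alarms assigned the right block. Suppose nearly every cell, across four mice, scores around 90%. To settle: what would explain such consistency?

What strikes me is that 90% is also the share of trials in Early blocks. With similar hit and false-alarm rates in both blocks, about 90% of the correct training trials will be Early, and so will about 90% of the false alarms. Testing on a different trial type seems like protection, but the imbalance appears in both sets and gets rewarded rather than cancelled.

Default logistic regression weights every trial equally, so it starts from odds of nine to one for Early. To predict Late, it needs a firing rate more than nine times as likely in a Late block as in an Early one. A single neuron's noisy spike count over 1.2 s will rarely supply that, even if its mean differs enough to pass selection. Most models will therefore say Early on almost every trial and score about 90%. The 5% holdout has the same imbalance, so it would give the same falsely reassuring score.

Could a real, widespread expectation signal produce this instead? It would need to be very strong, nearly equal across cells and mice, and preserved on false alarms. Yet those trials differ from the training trials in licking, attention and possibly the very expectation being decoded. I would expect real decoding to vary considerably between cells and often to worsen on errors, with no reason to settle at the Early fraction.

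So I would attribute the consistency to the 90:10 design, with the classifiers defaulting to Early. The result neither demonstrates nor excludes anticipatory coding. I would inspect the confusion matrices, expecting nearly all Early false alarms to be right and nearly all Late ones wrong, and confirm that training on shuffled labels still gives about 90%. Then I would refit with balanced class weights and report balanced accuracy, for which always answering Early scores 50%. Since Late false alarms will be scarce, equal block lengths would be better if recording has not begun.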